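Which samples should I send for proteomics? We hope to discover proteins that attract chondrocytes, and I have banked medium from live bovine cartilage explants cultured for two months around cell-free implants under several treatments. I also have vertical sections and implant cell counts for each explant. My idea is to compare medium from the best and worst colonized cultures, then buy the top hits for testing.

**Accepted answer:** Look at the cartilage before choosing. Eroding surfaces apparently release chondrocytes onto implants, so your top hits could simply be matrix breakdown products.

Blindly rate the entire articular surface in each counted section: 0 if smooth, 1 if the lamina splendens is gone, 2 if moderately eroded, and 3 if completely lost. Send high-count and low-count pairs matched for grade. If none exist, these samples cannot distinguish attraction from release.

Such matching is unvalidated, and other groups' results vary, so first plot counts against erosion across your own animals.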